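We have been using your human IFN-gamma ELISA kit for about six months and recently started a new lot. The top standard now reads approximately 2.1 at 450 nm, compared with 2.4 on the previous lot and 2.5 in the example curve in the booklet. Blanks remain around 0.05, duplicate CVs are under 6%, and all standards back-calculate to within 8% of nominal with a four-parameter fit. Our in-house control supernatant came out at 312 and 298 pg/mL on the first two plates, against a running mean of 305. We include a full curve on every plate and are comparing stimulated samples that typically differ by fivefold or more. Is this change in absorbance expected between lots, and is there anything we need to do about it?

Yes, a change of this size is expected between lots, and you can carry on using the kit as you are. Absolute absorbance varies with conjugate activity, room temperature and development time, and the booklet curve is an illustration rather than a target.

Your results show that the new lot is performing well:

- Your control reads within about 2% of its running mean, which is the best evidence that reported concentrations have not shifted.
- Blanks of 0.05 and a top standard of 2.1 leave ample working range.
- Duplicate CVs under 6% and standards within 8% of nominal show good precision and curve fit.

Because you run a full curve on every plate, the lower signal affects standards and samples alike and is accounted for when you calculate concentrations. Any remaining lot difference is negligible beside the fivefold changes you are measuring. There is no need to repeat plates, apply a correction factor or lengthen the substrate incubation.

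Simply record the lot change alongside your control values, and keep each lot's reagents together. It would only be worth contacting us if the control began to fall outside your usual limits or the top standard kept declining from plate to plate, in which case please include the lot number and raw readings.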